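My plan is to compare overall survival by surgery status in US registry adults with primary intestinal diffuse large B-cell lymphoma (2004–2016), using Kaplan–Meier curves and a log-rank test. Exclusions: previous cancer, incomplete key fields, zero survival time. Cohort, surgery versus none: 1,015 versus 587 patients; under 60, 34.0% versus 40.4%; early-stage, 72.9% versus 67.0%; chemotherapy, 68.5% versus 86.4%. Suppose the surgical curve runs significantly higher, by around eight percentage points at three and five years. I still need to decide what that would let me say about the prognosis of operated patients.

I first wonder whether case mix could produce eight points. The surgical group has about six percentage points more early-stage disease. If early stage confers roughly twenty points of survival, that explains little more than one point. Operated patients are also older, which should cancel that, and received less chemotherapy, which probably works against them too. Site isn't given, but even a thirty-point imbalance with a ten-point survival difference would explain only three. Recorded differences therefore seem unlikely to have created the gap.

Then I consider timing. Patients must survive to reach surgery, but intestinal resection often provides the diagnosis, so that guaranteed interval is usually short. Excluding zero survival may remove perioperative deaths, though it also removes early deaths among unoperated patients. It would have to be very lopsided to erase eight points, and I would simply report those exclusions by group.

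I would say that, among eligible patients with nonzero recorded survival, those who had surgery had better overall survival, by about eight percentage points at three and five years, despite being older and receiving chemotherapy less often. That stands as an unadjusted prognostic association. It doesn't establish that operating caused the advantage, since fitness and resectability go unrecorded.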